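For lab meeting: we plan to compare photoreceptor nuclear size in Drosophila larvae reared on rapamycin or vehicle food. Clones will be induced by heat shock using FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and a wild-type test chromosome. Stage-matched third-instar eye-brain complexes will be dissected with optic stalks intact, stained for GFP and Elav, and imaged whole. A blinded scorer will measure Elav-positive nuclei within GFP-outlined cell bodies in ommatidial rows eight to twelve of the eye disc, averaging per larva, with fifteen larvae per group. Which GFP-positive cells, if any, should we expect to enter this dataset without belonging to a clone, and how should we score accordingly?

To enter this dataset, a cell must have a GFP outline, contain an Elav-positive nucleus and lie in rows eight to twelve of the eye disc. Each possible intruder can be tested against those requirements.

The intact preparation contains Bolwig's nerve, which crosses the disc and enters the optic stalk. Its larval photoreceptors can express GMR-Gal4, but their cell bodies lie far forward, near the mouth hooks, so even a labelled nerve contributes no nuclei. Retinal basal glia migrate in through the stalk, but lack the neuronal Elav signal and lie beneath the photoreceptors. Brain neurons are Elav-positive but fall outside the scored region.

Within the disc, GMR-Gal4 is active behind the furrow, while Tub-Gal80 represses it in every cell retaining the transgene. Gal80 perdurance can delay labelling after recombination, but that hides true clone cells without creating false ones. Leaky hs-FLP can produce recombination outside the heat shock, but the products are still real clones carrying the same wild-type chromosome. A labelled membrane can also abut an unlabelled neighbour, although requiring the nucleus to lie within an outlined cell body deals with that.

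The remaining possibility is a larva that never inherited Gal80. Because FRT19A is on the X, clones arise only in females carrying both FRT chromosomes, and, depending on the cross, some siblings may have driver and reporter without the repressor. Their discs would be uniformly green behind the furrow, unmistakably different from a mosaic, and ordinary selection of MARCM larvae excludes them.

No class of GFP-positive, non-clonal cell is therefore expected to enter the dataset at an appreciable rate. Scoring should proceed as planned in the mosaic females, blinded and averaged per larva, with no additional marker or exclusion rule.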